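Regressing diffusion MRI on stained brain sections is meant to reveal which tissue property shapes the signal. However, regions where fibres fan out also tend to be poor in myelin. Unless both are modelled together, fanning can be confidently misread as a loss of axon volume.

Network biologists likewise compare disease genes with random genes to find distinctive wiring. They usually overestimate it, because disease genes favour functions that occupy unusual network positions already. In each case, a companion trait lends its effect to the one under examination.

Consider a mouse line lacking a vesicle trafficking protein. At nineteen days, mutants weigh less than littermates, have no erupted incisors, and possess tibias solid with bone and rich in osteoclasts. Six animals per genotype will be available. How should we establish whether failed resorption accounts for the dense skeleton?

The companion trait here is bone surface, with the osteoclasts it carries. It probably explains why serum CTX, a resorption marker, can stand at about 2.5 times normal when the cells hardly function. Serum could thus steer us towards excess formation.

Numerical adjustment is less dependable here: dividing by the osteoclast marker TRAcP 5b is unsafe because trafficking defects can reduce its secretion. Every such line needs a direct assay. As bone fills the marrow, culture splenocytes from both genotypes for seven days on mineral coating, with 25 ng/ml M-CSF and 50 ng/ml RANKL. Strip with 10% bleach and divide resorbed area by osteoclast counts from parallel wells. Use longer cultures on bone slices to test collagen digestion too.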